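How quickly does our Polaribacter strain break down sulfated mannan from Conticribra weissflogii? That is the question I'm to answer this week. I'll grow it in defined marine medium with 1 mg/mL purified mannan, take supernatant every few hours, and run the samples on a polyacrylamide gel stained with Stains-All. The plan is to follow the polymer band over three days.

With this glycan, I'd be wary if I were adding enzymes to detect it in raw diatom medium. Informal experience suggests that Polaribacter enzymes can be inactive on unpurified C. weissflogii exudate, so an absence of product might conceal mannan. That is when anion-exchange enrichment and a spiked digest earn their place.

My measurement has no detection digest, though. Stains-All binds the anionic polymer directly, and I'm starting with purified material at 1 mg/mL. Seeing the band doesn't depend on any added enzyme working, so a column would only cost me time and sample.

I need the ordinary gel controls. I'll clear the cells and freeze each sample promptly, load equal volumes, and include time zero and an uninoculated flask. A few dilutions of the starting medium will show how faint a band I can see.

If the band fades in the culture and persists in the uninoculated flask, I'll conclude that the bacteria are degrading the polymer. I'll run the supernatants as planned and take the timing from the gel.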